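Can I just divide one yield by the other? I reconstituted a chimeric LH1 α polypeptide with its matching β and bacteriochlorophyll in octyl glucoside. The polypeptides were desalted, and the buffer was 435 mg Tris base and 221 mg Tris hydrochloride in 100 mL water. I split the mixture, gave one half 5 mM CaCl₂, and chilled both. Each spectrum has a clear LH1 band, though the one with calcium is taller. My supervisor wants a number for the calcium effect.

The usual approach is to compare the two halves directly, and its flaw is that the buffer can decide the answer. A marginally stable engineered pair may lose all detectable calcium-free assembly at an ionic strength of only about 0.06 M, so that a helpful ion looks essential.

That has not happened to you. Ionic strength is I = ½Σcz², where c is each ion's molar concentration and z is its charge. Your recipe supplies about 0.014 M each of protonated Tris and chloride, so I is about 0.014 M. You are already working at low salt, and your calcium-free band is measurable. Go ahead and divide, as follows.

1. Use spectra recorded at the same temperature, normally 4 °C, after the same chilling time and at the same detergent concentration.

2. Subtract the buffer and detergent blank from each, treating any sloping baseline the same way in both.

3. In each spectrum, divide the LH1 absorbance by the absorbance of free pigment near 777 nm. This gives an index of assembly.

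4. Divide the index with calcium by the index without it. If you also have spectra of both halves before chilling, do the same for the B820 subunit band.

5. Read the LH1 peak wavelengths separately. Calcium can increase the amount of complex without moving its peak, so keep those two observations apart.

6. Repeat the calculation on independent reconstitutions to see how much the number varies.

Tell your supervisor that calcium enhances assembly, and give the fold change along with how you defined it. State the ionic strength too, noting that the CaCl₂ adds 0.015 M to its half. A calcium-free tube with 15 mM NaCl is the routine control for that addition and can go in with your repeats. You have no reason to change the buffer or discard these spectra.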